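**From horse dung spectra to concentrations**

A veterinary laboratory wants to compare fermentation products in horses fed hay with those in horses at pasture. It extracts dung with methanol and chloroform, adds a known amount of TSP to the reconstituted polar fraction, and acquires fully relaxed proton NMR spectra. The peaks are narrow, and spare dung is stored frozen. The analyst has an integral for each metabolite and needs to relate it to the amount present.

1. Write the phased spectrum as y(i) = s(i) + b(i) + e(i). Here s contains narrow metabolite peaks, e is noise, and b is broad signal, probably from macromolecules surviving extraction. This background can occupy 1–5 ppm without broadening TSP.

2. Integrate over a window of width Δ. Apart from noise, I = A + BΔ, where A is the true area and B is the mean background height. The fractional overestimate, BΔ/A, is largest for weak peaks. Normalization scales both terms, so it cannot remove the error.

3. Between peaks, s approaches zero and y approaches b. Variable background therefore appears as fanning in equally scaled overlays. Flat, consistent baselines require no correction.

4. The direct way to reduce b is to separate by size. Pass fecal water through 3 kDa filters, rinsed tenfold in succession, at 14,000 × g for 30 minutes at 4 °C. If you cannot treat every sample, treat matched aliquots from both diets and continue.

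5. Because b varies slowly while s falls away quickly, a nearby minimum estimates b. For a search width W, take n = W/(Hz per point), rounded to an integer, and calculate z(i) = y(i) − min[y(i−n), …, y(i+n)].

6. Minima pick out downward noise excursions, leaving z slightly too high. Subtract the mean of its first sixteenth, which must contain no signal, from every point.

7. The search must reach beyond peak clusters, or it removes metabolite area. It must also stay local, or background remains. Start at 175 Hz, compare several widths with the ultrafiltered baselines, and use the best for every horse.

8. The search spreads the water distortion, so discard that region. Check that fanning has vanished, reintegrate, and calculate C = C(TSP) × [I/I(TSP)] × 9/N for a signal from N protons.

This argument does not prove accuracy in horses or restore extraction losses. Confirm differences at adjacent widths and in the filtrates, and check essential concentrations by standard addition.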